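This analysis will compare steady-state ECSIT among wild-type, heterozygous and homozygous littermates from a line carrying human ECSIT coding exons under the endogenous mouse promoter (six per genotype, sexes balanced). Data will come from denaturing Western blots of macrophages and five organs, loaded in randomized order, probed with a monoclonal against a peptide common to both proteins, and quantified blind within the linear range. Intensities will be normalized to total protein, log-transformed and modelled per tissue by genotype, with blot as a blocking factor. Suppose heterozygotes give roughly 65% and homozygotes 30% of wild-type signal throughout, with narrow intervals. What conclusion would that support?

Between translation and the final band, ECSIT must survive in the cell, enter the lysate, transfer to the membrane and bind the antibody. Unequal recognition could mimic these results if the human protein gave only 30% as much signal per molecule. However, the monoclonal targets a peptide present in both proteins, and denaturation largely removes differences in folding or masking by partners. A threefold bias would need something unusual, such as a human-specific modification of the epitope, to a similar extent in every tissue.

Human ECSIT could also be left behind in a pellet or run at a different position, since the protein is imported into mitochondria and processed. To explain the result, about 70% would have to escape measurement consistently across macrophages and five organs. That is unlikely with ordinary denaturing extraction, and a differently processed form retaining the epitope should appear as another band. Total-protein normalization then corrects loading without depending on any one reference protein.

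The values also fit independent contributions from each allele. If a mouse allele supplies 50% of the wild-type amount and a humanized allele 15%, heterozygotes should give 65% and homozygotes 30%, as observed.

The data support the conclusion that the humanized allele yields about 30% as much steady-state ECSIT as the mouse allele, acting additively in all the tissues examined. They do not distinguish reduced transcript abundance or translation from faster degradation. Any phenotype in this line could therefore reflect lower ECSIT abundance as well as the human sequence.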